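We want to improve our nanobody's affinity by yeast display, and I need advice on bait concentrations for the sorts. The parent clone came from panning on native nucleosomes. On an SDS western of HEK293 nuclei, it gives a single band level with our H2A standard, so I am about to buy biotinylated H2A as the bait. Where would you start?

Before buying bait, blot H2A plus H2B and H3 plus H4 beside each histone alone, keeping amounts per histone matched and your original conditions. A nanobody that binds only H2A–H2B can still give one band, probably because the overlapping partners reassociate on the membrane. Sorting on free H2A would then select for the wrong thing. If only the pair reacts, confirm that soluble partner restores binding to each separately blotted histone, and compare dimer with subunits by ELISA. Then titrate whichever antigen actually binds to set your sorting concentrations.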